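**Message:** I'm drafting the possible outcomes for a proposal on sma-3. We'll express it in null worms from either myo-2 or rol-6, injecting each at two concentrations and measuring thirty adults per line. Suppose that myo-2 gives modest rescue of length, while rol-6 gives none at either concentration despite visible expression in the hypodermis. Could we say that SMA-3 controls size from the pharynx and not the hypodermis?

**Reply:** The second half of that claim treats the failure of one expression construct as the failure of a tissue. Seeing a product in the intended cells doesn't show that enough is there at the moments that count, and adding copies needn't fill periods when a promoter is silent.

Your hypodermal driver normally makes collagen for each new cuticle. Whether that intermittent activity is to blame remains untested, but rol-6 can give exactly the blank you describe, even at higher dose, while another hypodermal promoter rescues. You would risk crediting the pharynx with the entire effect. Once hypodermal leakage from myo-2 is excluded, you could say only that the pharynx can contribute.

Write elt-3::sma-3 into the proposal as the primary hypodermal test. Substituting dpy-7 is less safe, since it's another collagen promoter. It has worked in some hands, and the ranking is unsettled, so propose a direct comparison using one cassette and one allele.

Also include pharyngeal rescue, ideally myo-2 plus marg-1, with and without rol-6::sma-3. A construct that looks inert by itself can lift partial rescue close to the native-promoter level. Make any statement against the hypodermis conditional on both the elt-3 lines and this combination.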